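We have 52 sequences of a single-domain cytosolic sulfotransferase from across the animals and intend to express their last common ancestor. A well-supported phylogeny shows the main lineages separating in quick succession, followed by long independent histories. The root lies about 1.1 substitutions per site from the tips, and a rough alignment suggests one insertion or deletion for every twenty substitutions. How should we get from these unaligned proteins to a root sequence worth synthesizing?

The usual approach is to hand the trusted phylogeny to a phylogeny-aware aligner such as PAGAN. Its flaw is that, in families like this, even the correct guide tree can make the root considerably worse with PAGAN or Clustal Omega while improving most other nodes. PRANK benefits throughout. The reason for this difference is not established.

Consider how the data arose. Short internal branches recorded little shared history, while long terminal branches accumulated independent substitutions and indels. Gap placement is therefore ambiguous, and an aligner can err in two directions. It can merge unrelated residues into one column, which is overalignment, or split homologous residues across columns, which is underalignment.

Reconstruction then asks whether each column held an ancestral residue. A split position can be counted twice, which probably explains why underalignment does more damage and ancestors tend to come out too long. An aligner should therefore be judged by the ancestor it yields, and MAFFT's L-INS-i and E-INS-i tend to yield better roots than phylogeny-aware programs. This leads to the procedure.

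1. Align this single domain with L-INS-i, using `mafft --localpair --maxiterate 1000`. Several alignable domains would call for `--genafpair` in place of `--localpair`.
2. Align again with PRANK, supplying the phylogeny, because it balances insertion and deletion errors best.
3. From each untrimmed alignment, perform marginal reconstruction with likelihood-based indel inference on the trusted phylogeny.
4. Mark disagreements as uncertain, and distrust a root much longer than its rival or the living enzymes.
5. If the choice is close, simulate families on your tree with plausible indel rates and run both pipelines. Align each inferred root to the true one. Every error is an extra, missing or mismatched residue, so accuracy = 1 − (extra + missing + mismatched residues) / pairwise alignment length.

Score the root alone, since averaging over nodes conceals its failures. These expectations rest on idealized simulations, and real sulfotransferases may behave differently.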